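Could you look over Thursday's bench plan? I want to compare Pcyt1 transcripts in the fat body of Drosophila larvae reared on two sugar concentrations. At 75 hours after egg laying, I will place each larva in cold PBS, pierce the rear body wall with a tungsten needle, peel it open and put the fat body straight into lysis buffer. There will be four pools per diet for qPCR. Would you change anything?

Your fat body goes into lysis buffer moments after the needle goes in, which makes this a terminal dissection. Piercing early third instars in PBS can send gut and fat body out through the hole, and that matters when an animal must recover for later sampling. Mineral oil is worth trying in those experiments. Yours needs no survivors, and you are opening the body to get the organs out anyway, so aqueous buffer is right. Dissect in cold PBS as planned, free the fat body from the gut, and lyse it promptly.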